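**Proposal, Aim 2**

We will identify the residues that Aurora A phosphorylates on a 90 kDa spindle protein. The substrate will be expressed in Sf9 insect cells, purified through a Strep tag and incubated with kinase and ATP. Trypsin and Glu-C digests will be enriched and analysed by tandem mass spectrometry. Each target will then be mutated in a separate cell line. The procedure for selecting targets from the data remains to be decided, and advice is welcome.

**Review**

This aim seeks a newly added mark on material that may already carry marks of the same kind. Old and new are indistinguishable in the final measurement, and concentrating the marked fraction brings even slight traces into view.

The marks here are phosphates, and insect cells are well able to attach them. Moving to bacteria would offer no guarantee, as substrates made there can also give sites without added kinase. That finding varies from lab to lab and its cause is unsettled, so I can't predict the burden on this protein. Any such sites would lengthen the target list and commit you to unnecessary cell lines.

Please measure it, and write the selection rule into the aim. Divide one substrate batch among at least three reactions with Aurora A and three with ATP but no enzyme. Replication matters because a background site may surface in just one run. Add β-casein before digestion, treat both sets identically with each protease, and inject the controls first. Tabulate detection frequencies and extract normalised peak areas throughout. Select only sites that Aurora A raises consistently beyond the scatter of the controls, and leave unchanged sites out of the mutagenesis.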